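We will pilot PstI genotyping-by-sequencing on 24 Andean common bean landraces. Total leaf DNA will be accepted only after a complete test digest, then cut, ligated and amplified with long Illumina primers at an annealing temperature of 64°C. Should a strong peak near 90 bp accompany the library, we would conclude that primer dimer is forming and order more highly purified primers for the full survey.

Review. Enzyme inhibitors are the customary objection to leaf extracts, but the test digest answers it. The weaker point is inferring origin from size. When several species can occupy one position, the best known is credited with the whole signal. On brain western blots, secreted amyloid precursor protein is overestimated in this way, because the full-length protein runs almost with it.

Here the overlooked candidate is plant-derived. In these libraries, a dominant 90 bp product most likely requires mitochondrial DNA, with partial primer annealing the inferred explanation. It need not carry ligated adapters, so it can be very short. The proposed conclusion would not follow, and purer primers would probably make it again.

Please include water, lambda, nuclear, chloroplast and mitochondrial controls, of which only the last should reproduce the peak. To suppress it, treat ground leaf with buffer containing 0.5% Triton X-100 and extract the nuclei recovered after 10 minutes at 200 g. Replace the cycling with about 24 two-step cycles at 95°C and 72°C, 20 seconds each, and compare traces before size selection.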